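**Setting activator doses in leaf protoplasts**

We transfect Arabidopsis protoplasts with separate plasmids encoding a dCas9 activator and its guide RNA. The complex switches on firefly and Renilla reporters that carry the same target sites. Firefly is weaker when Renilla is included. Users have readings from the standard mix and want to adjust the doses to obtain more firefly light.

These readings arise from two reporters sharing a two-part activator, so their ratio can improve while both get dimmer.

1. Compare standard doses, extra activator, extra guide and both, at equal total DNA. Either partner may run short when the other increases.
2. Measure the reporters separately and together, because falling firefly-only output can inflate the normalised ratio.
3. Divide raw firefly in two-reporter samples by its standard-dose value. Accept only an increase, since light is the goal.
4. Replicate the comparison, because the best combination cannot be assumed for these cells.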